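A microbiologist would naturally assume that if indole protects normal bacteria from an antibiotic but fails to protect a mutant, the missing gene is required. Yet the mutant may be protected at another indole dose, possibly because its balance of defence and stress has shifted. Only whole dose curves separate these readings.

More generally, when things with different working ranges are tested at one inherited value, the outcome partly reflects whom that value suits.

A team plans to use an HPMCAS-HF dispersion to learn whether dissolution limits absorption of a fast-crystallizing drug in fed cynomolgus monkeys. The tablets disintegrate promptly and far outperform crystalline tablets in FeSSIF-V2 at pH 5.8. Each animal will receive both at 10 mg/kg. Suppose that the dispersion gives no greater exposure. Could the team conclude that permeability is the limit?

The two tablets correspond to the two strains, and pH to the indole dose. The value 5.8 suits the enteric polymer, but the intestine of a fed monkey reportedly ranges from about 5 to 6. The dispersion may never deliver the extra dissolved drug credited to it, and the gut wall would be blamed wrongly. Unlike an indole dose, intestinal pH is not the experimenter's choice, so finding one value that works is not enough.

The conclusion must wait, because strong release at 5.8 can mask almost no advantage at 5.0–5.5. Probably the drug crystallizes inside polymer that stays undissolved. Run both tablets at pH 5.0, 5.5, 5.8 and 6.0, loading at least twice the crystalline solubility measured in each medium. After five hours, inspect the solids by diffraction. Failure to supersaturate at the low values, with crystals present, warns that the formulation itself may give low, much delayed exposure.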